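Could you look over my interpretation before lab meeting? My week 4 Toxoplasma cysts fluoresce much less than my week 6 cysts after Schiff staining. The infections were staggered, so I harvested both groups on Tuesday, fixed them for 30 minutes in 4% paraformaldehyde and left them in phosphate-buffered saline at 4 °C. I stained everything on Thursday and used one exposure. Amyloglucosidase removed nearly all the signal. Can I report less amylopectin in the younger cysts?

Yes, you can. Faintness can mislead when cysts have been fixed and stored in freezer methanol, which reduces this fluorescence and makes reserves look smaller. Both of your groups went through paraformaldehyde and cold buffer for the same time, so that concern does not apply.

Carry on with the ordinary analysis. For about 30 randomly chosen cysts per group, take the central section and calculate the fraction of pixels in each intensity bin, using shared cutoffs. Present the difference as lower relative amylopectin at week 4. Your slides do not need repeating.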